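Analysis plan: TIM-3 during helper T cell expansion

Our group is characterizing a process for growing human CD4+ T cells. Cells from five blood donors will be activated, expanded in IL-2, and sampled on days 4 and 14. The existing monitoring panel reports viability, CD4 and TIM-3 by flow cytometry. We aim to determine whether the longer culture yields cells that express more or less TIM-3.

Rationale. Surface and total TIM-3 will be joint primary outcomes. In CD8+ effectors, internal retention can make surface staining decline while total protein climbs. The evidence is narrow and does not cover CD4+ cells, but the existing panel alone could not tell retention from loss.

Sample handling. At each harvest we will bank a whole-cell lysate, label the remaining cells with fixable viability dye and anti-CD4, and make two aliquots. Both will receive saturating anti-TIM-3 on ice for 30 minutes, a wash, about 15 minutes in 2% paraformaldehyde, and another wash. Both will then be permeabilized and blocked with serum. One will be restained with the same conjugate for 30 minutes to give the total reading, while its partner sits in buffer to give the surface reading. Acquisition will follow two washes.

Assay qualification. A pilot will begin with clone F38-2E2 and 0.1% Triton for five minutes, checking epitope and fluorophore survival. Fluorescence-minus-one controls will undergo identical handling. Because these cannot reveal nonspecific antibody binding inside cells, the second incubation will be titrated against unstimulated Jurkat cells.

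Outcomes. S and T will denote the surface and total medians after subtraction of their respective backgrounds. We will present S(day 14)/S(day 4) and T(day 14)/T(day 4) separately for every donor. S/T will serve only as a comparative index of location, since fixation affects antibody binding.

Decision rules. We will conclude that overall expression fell only if T falls. If S falls while T holds or rises, we will report reduced surface display with a probable shift to the interior.

Confirmation. The paired stain is not yet validated, so its direction will be checked by immunoblotting the banked lysates. Blots will replace T if intracellular staining proves unreliable. Confocal microscopy will test location, with qPCR as supporting evidence.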